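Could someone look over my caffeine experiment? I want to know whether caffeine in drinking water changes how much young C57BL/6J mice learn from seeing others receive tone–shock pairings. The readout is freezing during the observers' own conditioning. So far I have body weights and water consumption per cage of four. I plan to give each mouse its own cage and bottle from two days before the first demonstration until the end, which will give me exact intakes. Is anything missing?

**Best answer:** I would give up the individual bottles. In this strain, as little as a day of isolation before observation, continued between sessions, weakens subsequent fear acquisition. You may hear that time alone makes mice more socially motivated, but you should not count on that to help. Even with equally isolated water controls, you could mistake relief of an isolation effect for improved learning, or have too little learning left to detect impairment.

Here is how to run it.

1. Maintain compatible groups of about four for two to four weeks, with demonstrators housed elsewhere. Assign caffeine by cage, use several cages per treatment, and treat the cage as the experimental unit.
2. Put each group, unchanged, into a fresh cage 24 hours ahead.
3. Give every observer a five-minute chamber exposure containing one unannounced shock of 0.5 mA for two seconds.
4. Have it watch two demonstrators undergo ten pairings at 120-second intervals, each shock ending a 30-second tone. Leave waiting cagemates in another room so they cannot learn by listening.
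5. Put it back with its familiar group overnight, and repeat the demonstration the following day.
6. Hold it alone in a clean cage for only about 15 minutes, then deliver five tone-only trials and five pairings.
7. Divide immobile time by scored time and multiply by 100. Score all 30 seconds of unshocked tones and the first 28 seconds of paired ones. Trials 1–6 measure fear gained socially, while trials 7–10 measure direct acquisition, where isolation matters most.

For both drinks, include tone-only and unpaired demonstration controls with matching housing and priming. Pilot the conditioning shock to avoid maximal freezing.

The housing effect is not well replicated, and it might reflect conditioning in general. If individual intakes are essential, first compare grouped and isolated mice, with and without paired demonstrations, and test the interaction.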